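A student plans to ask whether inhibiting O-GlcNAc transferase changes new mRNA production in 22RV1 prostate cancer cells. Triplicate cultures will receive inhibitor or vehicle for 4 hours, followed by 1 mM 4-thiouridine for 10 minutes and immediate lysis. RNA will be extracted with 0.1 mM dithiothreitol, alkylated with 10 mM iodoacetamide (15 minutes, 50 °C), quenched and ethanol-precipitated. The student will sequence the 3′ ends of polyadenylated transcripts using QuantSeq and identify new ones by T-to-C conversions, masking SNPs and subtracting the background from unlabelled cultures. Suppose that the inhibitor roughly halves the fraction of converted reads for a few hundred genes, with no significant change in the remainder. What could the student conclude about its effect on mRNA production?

I first wonder whether ten minutes gives the label time to reach polyadenylated RNA. Uptake is rapid at 1 mM, and QuantSeq reads the last stretch transcribed, which is polyadenylated within minutes, so polymerase need not traverse the whole gene during the pulse. I estimate that at most roughly 3% of a transcript with a four-hour half-life would be new. That limits sensitivity in both groups, but would not itself create a twofold difference.

What else do the reagents do? Concentrated 4-thiouridine can disturb RNA processing, but ten minutes allows little time for that. The dithiothreitol keeps the label reduced and is far too dilute to exhaust 10 mM iodoacetamide, while background from heating and alkylation is covered by identically processed unlabelled cultures. If the inhibitor reduced label uptake, I would expect a broad downward shift across well-measured genes, rather than a distinct subset.

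I also need to consider the denominator, because the converted fraction is new RNA divided by total RNA. To halve it without changing production, stabilisation would have to double a transcript's abundance in four hours. That requires a starting half-life below roughly three hours and a strong block of decay. It seems less likely across hundreds of genes, and would be obvious in the total read counts. Conversely, a short-lived transcript's total can fall along with its production, hiding a real decrease, so I would inspect normalised converted counts alongside the fractions.

The student can reasonably conclude that four hours of inhibitor treatment reduces production of new polyadenylated mRNA from those few hundred genes, by about half where total abundance is little changed. The remaining genes show no detectable change in labelled fraction, although some may still be affected. The experiment does not distinguish reduced initiation from effects on elongation or 3′-end processing.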